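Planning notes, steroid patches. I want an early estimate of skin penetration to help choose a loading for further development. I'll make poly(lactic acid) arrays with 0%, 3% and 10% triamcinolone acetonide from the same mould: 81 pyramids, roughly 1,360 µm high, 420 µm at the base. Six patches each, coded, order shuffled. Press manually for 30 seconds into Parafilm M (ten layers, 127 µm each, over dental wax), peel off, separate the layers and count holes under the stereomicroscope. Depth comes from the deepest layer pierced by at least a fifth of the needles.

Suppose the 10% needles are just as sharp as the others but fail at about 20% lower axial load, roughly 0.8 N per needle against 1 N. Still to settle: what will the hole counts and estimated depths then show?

Strength only matters if the press approaches the failure load. Across 81 needles, that is about 65 N for the 10% arrays and 81 N for the others. A firm thumb gives roughly 20–40 N, or 0.25–0.5 N per needle, so all should stay intact. Parafilm does resist puncture differently from skin, so absolute depths are approximate. But every loading meets the same film with the same geometry and sharpness, so this won't create or reverse a difference between them.

I expect nearly all 81 holes in the top layer, falling counts below, and essentially the same estimated depth for all three loadings, give or take one 127 µm layer from hand pressure.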